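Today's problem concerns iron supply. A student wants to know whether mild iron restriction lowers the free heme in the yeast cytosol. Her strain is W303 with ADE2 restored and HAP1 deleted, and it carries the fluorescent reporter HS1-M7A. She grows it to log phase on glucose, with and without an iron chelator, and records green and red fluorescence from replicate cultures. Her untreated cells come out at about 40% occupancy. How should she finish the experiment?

She should carry on with the sensor she has. Let us see why.

M7A gets into trouble in yeast with a working Hap1 transcription factor. Such cells keep free heme low, apparently in large part because catalase removes the peroxide that mobilizes heme. In ordinary W303, M7A is usually almost empty and can miss depletion, so you would use the tighter-binding HS1, which starts near 70%.

But look at her genotype. HAP1 is deleted. Her cells should therefore behave like the common S288C derivatives, with M7A roughly 25-60% occupied and HS1 essentially full. Her baseline agrees, and the usual choice is right.

First, she calibrates in this strain. Heme-depleted cells give the empty ratio, and permeabilized cells saturated with hemin give the full ratio.

Second, she subtracts background fluorescence and divides eGFP by mKATE2 to obtain R for each culture. Occupancy is (R − R_empty)/(R_full − R_empty). Remember that heme quenches the green signal, so a loss of heme raises R.

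Third, she compares her available range with the scatter between replicates. Starting at 40%, she has plenty of room in both directions, provided that scatter is modest.

Fourth, she compares treated and untreated cultures at the same growth phase. A drop clearly larger than the noise means less free heme. Should occupancy climb unexpectedly, she would consider peroxide and check catalase activity. Should she extend the work to rates of heme delivery, every strain compared must share the deletion, because losing Hap1 slows delivery to the cytosol and nucleus.

Fifth, if she wants to say anything about total heme, she measures it separately, since the two pools can move in opposite directions.

Finally, she reports M7A occupancy. Converting it to a concentration would add assumptions about sensor affinity and heme oxidation state that her question does not require.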